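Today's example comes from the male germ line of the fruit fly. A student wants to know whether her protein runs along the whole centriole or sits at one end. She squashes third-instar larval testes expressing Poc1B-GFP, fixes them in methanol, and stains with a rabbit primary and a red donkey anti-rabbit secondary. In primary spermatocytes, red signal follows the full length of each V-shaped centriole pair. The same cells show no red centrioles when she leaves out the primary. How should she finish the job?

The standard approach is to detect the primary with a fluorescent IgG and compare it with a centriole marker, and its weakness is that a secondary can produce the overlap by itself. That is a real problem in mature Drosophila sperm. There, most goat and donkey IgG conjugates tested bind at the base of the nucleus, and you would turn to chicken IgY or an alpaca nanobody.

But look at which cells she has. These are spermatocytes, from testes too young to contain mature sperm. Where it has been checked, their centrioles do not pick up that label, and her own control, on the very stage she is studying, agrees. She should keep her donkey secondary and carry on.

First, she prepares fresh squashes, fixes them as before and blocks with BSA. Second, she applies the rabbit primary at her working dilution, leaving one slide in blocking buffer alone. Third, she washes and gives every slide the same donkey secondary for the same time. Fourth, she washes three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS, counterstains the DNA and mounts.

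Fifth, she images spermatocytes of similar age on all slides with identical settings, avoiding saturation. Sixth, she picks centrioles that lie flat, draws a line along each, and compares the red and green intensity profiles after subtracting local background. Finally, she repeats the staining on independent preparations and validates the primary as she would any antibody, ideally in cells lacking the protein.

If the pattern holds, she can report that the protein extends along the spermatocyte centriole. Her conclusion and her control both apply to that stage. Should she later move on to sperm from adult seminal vesicles, she would need to reconsider her detection reagent and run new controls on those sperm.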